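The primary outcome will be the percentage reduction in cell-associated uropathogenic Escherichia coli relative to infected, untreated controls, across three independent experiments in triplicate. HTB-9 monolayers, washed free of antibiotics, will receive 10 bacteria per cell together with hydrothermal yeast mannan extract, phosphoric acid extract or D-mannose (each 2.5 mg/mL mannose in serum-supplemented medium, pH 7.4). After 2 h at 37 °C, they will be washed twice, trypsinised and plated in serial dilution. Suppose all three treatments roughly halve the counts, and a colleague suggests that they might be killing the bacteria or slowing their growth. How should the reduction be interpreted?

I'll start with what my colleague's explanation requires. The bacteria might double roughly two to four times in two hours, so halving the count would mean losing a whole doubling or killing half the population. That is a substantial effect, and I see little here to cause it. D-mannose at 2.5 mg/mL is about 14 mM, a small osmotic addition of a sugar that E. coli readily metabolises. Yeast mannans are not generally bactericidal, and residual acidity from extraction is dealt with by the pH of 7.4. A crude extract could carry an inhibitor, but that would not explain a similar reduction with pure mannose.

By contrast, all three treatments share an obvious route to lower attachment. FimH on type 1 fimbriae binds mannosylated proteins on bladder cells, and this mannose concentration is far above its micromolar binding constant. Adding the competitor with the bacteria gives it a good opportunity to occupy those sites. The remaining half could reflect other adhesins, multivalent attachment and bacteria left after two washes.

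I also wonder about clumping, since multivalent mannans can agglutinate fimbriated bacteria and a clump yields only one colony. To account for the result, clumps would have to persist through washing, trypsinisation and dilution, after most of the extract has gone. Some might, but clumps washed away represent real prevention of attachment, and monomeric mannose achieves the same reduction without being able to cross-link bacteria.

I would interpret the result as roughly 50% inhibition of bacterial association with the cells, most likely through competition for FimH. Killing or slowed growth is unlikely, and viable counts after two hours in the same media without cells, dispersed thoroughly before plating, would answer my colleague cheaply. I would keep the term cell-associated, because the counts include any internalised bacteria, and I would not infer equal potency from one possibly saturating dose.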